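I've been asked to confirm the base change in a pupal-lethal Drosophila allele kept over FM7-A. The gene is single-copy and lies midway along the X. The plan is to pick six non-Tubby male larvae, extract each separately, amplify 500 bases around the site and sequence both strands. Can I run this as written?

I'm trusting an engineered background to add nothing, and such backgrounds often retain genes that intrude on an assay. E. coli K-12 looks like an empty host for attaching foreign sugars to proteins, yet its leftover surface-sugar genes can leave most of the protein unmodified.

FM7-A has baggage too. Its X tip and rDNA travel on an unmarked fourth chromosome, which balancer males need and other flies can inherit. Some of my larvae may well carry it, and the classes in the vial may be uneven.

To change a sequence read, however, that piece would have to supply another copy of my gene. Mine is in the middle of the X, far outside it. Each larva gives me just the allele I want, and I'm inferring nothing from counts. I'll pick the six and sequence them as planned.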